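Anion exchange is meant to concentrate proteoglycans, proteins bearing charged sugar chains, for mass spectrometry. In extracts of diseased aorta, however, cleaved fragments without those chains leave the column early. Anyone analysing only the late fraction underestimates that end of the protein.

Brain imaging has a similar difficulty. Frames corrupted by movement are deleted, and head motion averaged over the rest makes a restless participant seem calm. In both cases, the cleanup selects on something tied to the quantity being reported.

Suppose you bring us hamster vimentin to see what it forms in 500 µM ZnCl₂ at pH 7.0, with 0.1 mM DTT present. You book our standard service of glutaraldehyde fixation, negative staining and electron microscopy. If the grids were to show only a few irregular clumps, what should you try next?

Before changing the reaction, ask what our preparation throws out. The grid corresponds to the late fraction or the surviving frames, and makes a productive reaction look like a failure. Zinc builds vimentin bundles big enough for a light microscope, which probably either never adhere or leave with the washes.

Here you can bypass the selective step altogether. Mix 5 µL of 10 µM vimentin with 5 µL of 1 mM ZnCl₂ directly on a slide, with 2.5 mM final zinc on another as a positive control. Cover, wait 15 minutes, and image unwashed by differential interference contrast. Use one-fifth FITC-labelled vimentin for confocal confirmation, and save your electron microscope booking for NaCl-induced filaments.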